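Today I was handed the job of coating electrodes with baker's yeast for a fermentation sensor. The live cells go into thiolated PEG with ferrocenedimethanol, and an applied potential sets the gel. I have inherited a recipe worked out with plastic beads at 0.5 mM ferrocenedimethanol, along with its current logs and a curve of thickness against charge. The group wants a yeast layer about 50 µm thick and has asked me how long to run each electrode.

Most people would read the required charge off the bead curve and run the yeast until the counter reached it. I cannot trust that, because beads have no metabolism. Live cells probably reduce the oxidized mediator before it reacts with thiols, sending it back to be oxidized again. I could collect the whole charge and rinse off a nearly bare electrode.

My working picture is that crosslinking follows oxidant supply minus competing consumption. If those nearly cancel, waiting gains me little. With E. coli, gel growth is poor below about 2 mM even at modest loading, so I will not count on diluting the yeast either. Concentration has to come first.

I will start with yeast present at 5 mM and +0.8 V, then cover 0.5–5 mM with runs of 10–120 s. Yeast settle readily, so I need an identical pause between loading and deposition, or counts could change at constant thickness. I will also make about 0.1% of the PEG fluorescent in a color unlike the cell stain, so that confocal stacks of rinsed coatings show empty gel too.

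For each run I will calculate Q = ∫I dt and mean current density, Q/(area × time). Each concentration gets its own curves of thickness and cell count against Q, which I will compare at equal charge. Flat thickness tells me to add mediator. If yeast-sized beads allow gelation in the same mixture, the cells are the likely cause.

Once I am comfortably above the threshold, I can choose a time for 50 µm. My rough guide from E. coli at 5 mM is 60 µm in a minute, with square-root growth and seldom more than 100 µm.

None of those numbers is established for yeast. The mechanism is an inference, and dilute runs well beyond two minutes are untested, so I will quote a time after calibrating.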